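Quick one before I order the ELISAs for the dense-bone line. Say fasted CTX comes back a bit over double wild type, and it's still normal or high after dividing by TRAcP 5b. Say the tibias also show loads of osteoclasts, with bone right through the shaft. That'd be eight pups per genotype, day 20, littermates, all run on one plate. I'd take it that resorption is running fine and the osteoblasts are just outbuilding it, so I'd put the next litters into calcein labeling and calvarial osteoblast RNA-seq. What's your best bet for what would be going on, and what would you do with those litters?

The first thing to weigh is how much bone has to disappear. By day 20 a tibia has grown to several times its birth volume, and the shaft stays hollow because osteoclasts remove nearly all the trabecular bone left behind by the growth plates. If removal were really doubled, filling that space would require formation sustained at well over twice normal in an animal already building very fast. Overactive osteoblasts usually thicken cortices and trabeculae while leaving a cavity at this age. Abundant osteoclasts in a filled shaft look much more like cells that form but cannot dig.

Could the CTX outweigh that? Fasting, littermates, eight pups and one plate make feeding, age and assay drift poor explanations, so the elevation would probably be real. However, CTX measures circulating collagen fragments from the whole animal. A skeleton with several times the bone surface could release twice as much while clearing each patch poorly, and altered collagen cleavage or clearance could also raise the signal. Dividing by TRAcP 5b roughly adjusts for osteoclast number, but cannot show that those fragments came from effective excavation.

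Calcein would be hard to interpret in such crowded bone, and calvarial RNA-seq would probably examine the wrong cell.

The best bet, likely though not certain, is osteoclast-rich osteopetrosis with defective resorption despite the high CTX. The next litters should go into osteoclast cultures on bone or dentine slices, using spleen precursors from both genotypes because mutant marrow will be scarce, and measuring pit area and depth per osteoclast. As one check, stain the existing tibias for cartilage cores persisting deep in the shaft, which would indicate failed removal. Osteoblast work becomes the priority only if the pits are normal and those cores are absent.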